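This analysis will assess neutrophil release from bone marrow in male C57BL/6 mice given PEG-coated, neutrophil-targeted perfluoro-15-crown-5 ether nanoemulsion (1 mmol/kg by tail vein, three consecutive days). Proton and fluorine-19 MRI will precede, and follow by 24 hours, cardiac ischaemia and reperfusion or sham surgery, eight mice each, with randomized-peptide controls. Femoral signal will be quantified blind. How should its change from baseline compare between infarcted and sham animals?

Femoral fluorine signal reflects the amount of perfluorocarbon in the marrow. The compound is inert, so a substantial fall within a day requires its physical export. Infarction rapidly mobilises mature marrow neutrophils, which carry their internalised droplets with them.

One concern is that droplets held by resident macrophages could mask this loss. That stationary pool would have to account for most of the signal, whereas PEG coating and targeting favour neutrophil uptake. It is more likely to reduce the percentage fall than to abolish it, and the randomized-peptide controls estimate its size. Replacement neutrophils should restore little signal, because dosing has ended and cell division creates no fluorine.

Sham surgery also mobilises neutrophils, on top of normal turnover. It would erase the contrast only if it drained the reserve as strongly as surgery plus infarction, which is unlikely given the additional stimulus from necrotic myocardium.

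Femoral signal should therefore fall clearly further from baseline in infarcted mice, while sham mice show little change or a smaller decline. Randomized-peptide animals should have weaker baseline signal and little infarct-dependent change. The excess loss over sham indicates release of prelabelled neutrophils.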